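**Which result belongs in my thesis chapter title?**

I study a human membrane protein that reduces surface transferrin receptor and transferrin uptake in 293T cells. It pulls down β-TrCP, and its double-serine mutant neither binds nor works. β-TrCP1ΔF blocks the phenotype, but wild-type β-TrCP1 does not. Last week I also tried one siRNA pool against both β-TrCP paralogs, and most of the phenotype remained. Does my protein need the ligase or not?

The telling detail is that both treatments that stopped your protein act on its docking motif. One alters it and the other sits on it, potentially keeping any partner away. Inert wild-type β-TrCP1 cannot exclude that explanation, since you do not know whether it occupies the motif equally. Title the chapter around the motif requirement for now.

Only your siRNA addressed the endogenous ligase, and it may have left enough to do the job. With HIV-1 Vpu and tetherin, activity can persist through siRNA although double knockout can reduce it to roughly the motif mutant's level. Labs get conflicting answers there, and generality is unknown, so work through this in your own line:

1. Replace the pool with independent siRNAs, targeting the paralogs singly and jointly. Measure what remains of each, ideally by immunoblot.
2. Confirm that an established β-TrCP-dependent event stops in those cells, preferably one involving the same motif. This can expose poor depletion, but it cannot certify complete depletion.
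3. For each siRNA, compute (readout with your protein)/(readout with empty vector). See whether it stays at the control-siRNA value, moves partway toward one, or reaches one. These indicate intact, reduced and abolished activity.
4. Do that individually for uptake, surface transferrin receptor and total transferrin receptor, which need not move together. Verify any loss of activity by expressing siRNA-resistant β-TrCP.
5. Most importantly, delete both BTRC and FBXW11, then reintroduce β-TrCP. Assay your normal protein and its serine mutant in all three backgrounds, using the same normalization.

The mutant is your benchmark because some activity may need neither motif nor ligase. Falling to that benchmark, followed by recovery on reintroduction, justifies saying that the motif-dependent activity requires β-TrCP in these cells. Staying more active than the mutant supports a ligase-independent motif function. Until then, describe last week's phenotype as persisting after knockdown and give the size of the reduction.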